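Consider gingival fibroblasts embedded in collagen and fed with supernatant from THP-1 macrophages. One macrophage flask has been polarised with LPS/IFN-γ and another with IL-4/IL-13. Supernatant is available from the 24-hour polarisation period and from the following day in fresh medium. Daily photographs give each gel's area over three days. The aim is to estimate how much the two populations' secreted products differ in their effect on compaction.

Let C be percentage compaction, 100 × (1 − area/initial area), at matched, low serum.

First-day supernatant contains early secretions E and polarising agents A, so it yields C(E + A). The agents differ between flasks and can act on fibroblasts, which confounds the comparison.

Second-day supernatant yields C(L), where L denotes later secretions. It substitutes for E only if secretion persists. Because M1 cells release TNF-α, IL-1β and IL-18 mainly early, the flasks can have similar L despite very different E.

Neither sample supplies C(E), so we must construct it. Measure the early cytokines, IL-12, IL-8, MCP-1 and TGF-β in both collections from at least three batches. If the distinguishing factors fade, prepare a recombinant mixture R at each subset's mean early concentrations, without agents.

If R represents E, it follows that C(R + A) ≈ C(E + A). Test this using agents incubated cell-free for 24 hours, alongside plain-medium and agents-only controls. Disagreement suggests missing factors or wrong active doses. Agreement supports taking C(R for M1) − C(R for M2a) as the estimate, for the included factors only.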